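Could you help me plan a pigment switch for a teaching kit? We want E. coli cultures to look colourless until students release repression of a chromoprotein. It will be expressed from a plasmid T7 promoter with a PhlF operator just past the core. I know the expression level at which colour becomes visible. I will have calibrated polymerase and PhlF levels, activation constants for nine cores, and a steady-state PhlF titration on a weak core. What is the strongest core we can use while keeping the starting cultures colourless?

A fully repressed T7 promoter in E. coli still transcribes, at a level that depends on its operator and increases with drive. Drive, x, is polymerase level divided by the core's activation constant. Your weak core will therefore look tighter than the strong ones, and a standard competition model could recommend a core that colours the cultures from the start.

Fit expression G against PhlF level R using

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

Take amplitude α, background β and exponent m from unrepressed data. The fitted K_R, n and δ apply to this PhlF operator arrangement, so refit if you change it.

Include cells without polymerase, and check that PhlF is still accumulating where the curve flattens. If the weak core drops to that control, you can omit δ only at that drive, so titrate a stronger core to estimate it.

Next, calculate each core's repressed output, which cannot fall below β + δx. Test that floor on a very different core, comparing on a log scale. If it agrees, take the strongest core predicted to stay below visibility. If it disagrees, measure the candidates individually and choose from those readings.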